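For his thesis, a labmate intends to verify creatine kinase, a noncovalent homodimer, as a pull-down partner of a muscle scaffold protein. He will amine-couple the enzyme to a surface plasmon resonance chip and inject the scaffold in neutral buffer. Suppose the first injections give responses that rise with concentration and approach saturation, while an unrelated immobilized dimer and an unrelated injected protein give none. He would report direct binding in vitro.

His conclusion would be sound. Oligomeric hits need further attention when they appear in a pull-down and then fail to bind on the sensor. That happens with commercial glutathione S-transferase, which binds truncated prostacyclin synthase on a chip only after a brief pH pulse cuts the immobilized signal by half. The danger in such a case is that someone rejects a candidate on the strength of a blank trace.

Here the scaffold would already be binding on the first injections. The response would follow concentration, and the two quiet controls would argue against general stickiness. Whatever the pulse does to the transferase, there would be no missing interaction for it to recover in this experiment. Stripping subunits from the creatine kinase would only alter a surface that already answers his question.

He should subtract the reference response and fit the concentration series in the usual way. He should then report creatine kinase as a direct partner of the scaffold in vitro, as planned.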